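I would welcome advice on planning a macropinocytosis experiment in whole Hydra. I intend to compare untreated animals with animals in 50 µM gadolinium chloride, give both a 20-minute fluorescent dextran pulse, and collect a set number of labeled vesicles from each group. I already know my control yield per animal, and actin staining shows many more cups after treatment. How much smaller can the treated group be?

Keep the groups the same size. Under these conditions, gadolinium produces many more cups but no detectable increase in dextran-filled macropinosomes. A cup is an intermediate, so its abundance can rise because it lasts longer or fails to close. If you cut the group by a factor of k, expect roughly 1/k of the vesicles you need.

First, divide your target vesicle count by the control vesicles per animal, for the same imaged area, and prepare that many animals for each group.

Second, if you hope to use fewer later, run a cargo pilot with at least three independent preparations of about ten animals per condition. Pulse both groups together with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image immediately, because urethane is cytotoxic. Analyze animals as nested within preparations, and shrink the group only if filled vesicles increase.

Third, check the yield of your first treated batch. The existing evidence covers only one dose and pulse length, so a modest change is still possible.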